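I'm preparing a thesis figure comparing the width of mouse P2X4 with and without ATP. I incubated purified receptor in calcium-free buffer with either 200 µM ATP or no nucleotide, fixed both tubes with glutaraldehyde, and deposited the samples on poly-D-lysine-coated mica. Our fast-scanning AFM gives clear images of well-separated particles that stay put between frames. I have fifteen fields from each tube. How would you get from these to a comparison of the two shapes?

Keep your preparation and measure the images you have. Polylysine is a concern when a receptor must respond to ATP while attached, because the coating may restrict movement or tie up the ligand. Your receptors met ATP in solution and were fixed before they touched the mica. They have no response left to make, and firm attachment suits these static images.

Flatten every field with the same settings and hide the sample labels. Select isolated particles using height and size limits chosen in advance, whether or not they show lobes. Measure each particle's height and width at half height, along with lobe spacing wherever it is resolved. Since the tip broadens features, compare images taken with similar tips and forces.

Plot the full distributions, and show representative single particles beside aligned averages with no symmetry imposed. Repeat with independent preparations to estimate uncertainty, because fields from one tube are not independent replicates. Describe the outcome as a comparison of fixed shapes, which cannot establish response speed or pore dilation.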